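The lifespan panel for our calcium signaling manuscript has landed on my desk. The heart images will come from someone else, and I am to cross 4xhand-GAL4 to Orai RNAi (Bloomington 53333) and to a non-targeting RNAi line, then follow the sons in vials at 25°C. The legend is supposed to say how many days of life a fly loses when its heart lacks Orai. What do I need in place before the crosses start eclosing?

I need fine scissors, first of all. With this driver, Orai knockdown leaves many adults with blistered or torn wings, and carrying those wings causes much of the early death in males. The likely source is failure of the wing hearts, which also express hand. If I simply compared intact flies, my legend would charge all those deaths to the heart.

So I'll remove the wings on the day of eclosion, from controls as well as knockdowns. I'll house up to ten males per vial, score deaths and transfer to fresh food every three days, and collect three independent curves with 20–30 flies per group. I expect more than half of the deficit to go, leaving a real loss of roughly 12 days.

Clipping won't tell me which tissue causes that remainder. For that I need tinC-GAL4, which spares the wings and costs far less lifespan despite impairing contractility more. I'll set up its crosses this week too, clip those flies identically, and report each deficit against clipped controls carrying the same driver.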